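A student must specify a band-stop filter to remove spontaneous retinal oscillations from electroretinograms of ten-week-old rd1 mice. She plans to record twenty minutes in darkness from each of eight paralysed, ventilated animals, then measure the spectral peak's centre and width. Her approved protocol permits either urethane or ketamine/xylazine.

Which anaesthetic should she choose?

She should use ketamine/xylazine (87.5 and 10 mg/kg intraperitoneally), with scheduled top-ups and heart rate monitoring. Even under paralysis and ventilation, expect a 10-15 Hz peak, consistent with isolated retina, about 5 Hz wide.

Why not longer-lasting urethane?

It slows the rhythm to 7-8 Hz and narrows it by about 4 Hz, yielding a misplaced, overly narrow filter.

What should she specify?

She should use the median centre, probably 11-13 Hz, and at least 5 Hz of bandwidth, kept tunable because evidence is limited and excludes awake mice.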